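In mycobacterial allelic exchange, a deletion recovered only in a merodiploid can still be viable without the second copy. In Mycobacterium smegmatis mc²155, a pdtaS deletion made with a second copy at attB survives removal of that copy and grows almost normally in standard medium. Calling a gene essential from merodiploid recovery alone therefore risks a false claim and costs you a usable mutant if the gene is dispensable.

Failing to isolate a mutant is different from the mutant being unable to grow. Why direct deletion of pdtaS can fail is unknown. The second copy may aid recovery, or the failures may reflect chance, crossover bias or technical faults. Removing the copy tests viability whichever is true.

How often this happens with other genes or species is not established, so test before calling any such gene essential. One way is to swap the integrated copy for an empty vector.

1. Confirm that the native locus is deleted, leaving the attB copy as the only intact one.
2. Transform with an empty vector that integrates at attB and carries a different resistance marker. In parallel, transform with an equal amount of that vector carrying the gene.
3. Select only for the incoming marker, and incubate long enough to catch slow growers.
4. Screen for loss of the resident marker, then confirm by PCR and Southern blot that candidate nulls have no intact copy.
5. Compare verified swaps per microgram of DNA.

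Similar yields mean the gene is dispensable under those conditions. Swaps only with the gene-carrying vector support essentiality. If nulls are very rare, sequence them for suppressors. If neither vector swaps in, troubleshoot or try regulated depletion.

To unmark a null, you can passage it without antibiotic and screen for vector loss. Then measure growth and complement any phenotype, because viable does not mean unaffected. In M. smegmatis, losing pdtaS halves the kanamycin and streptomycin MICs.

No swap is needed if direct exchange readily gives a verified deletion, or if controlled depletion stops growth and restoring that gene alone rescues it. Deletion in a merodiploid also suffices to show that your construct can replace the locus.

When merodiploid recovery is your only evidence, report the colony counts and try swapping the integrated copy for an empty vector before you call the gene essential.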